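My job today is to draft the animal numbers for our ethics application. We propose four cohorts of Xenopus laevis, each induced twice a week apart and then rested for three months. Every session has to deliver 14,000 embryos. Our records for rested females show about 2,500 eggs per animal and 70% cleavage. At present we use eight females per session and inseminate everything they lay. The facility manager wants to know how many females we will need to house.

We already inseminate every egg, so there is no surplus to cover weaker fertilisation in the second week. That makes the second session the one that sets cohort size.

I need not reduce the clutch estimate. One ovulation leaves enough oocytes for a similar clutch seven days later. Cleavage is what may fall, and I should budget for about two-thirds of its first value.

Females per cohort = target / (eggs per female × 0.65 × first-session cleavage).

That gives 14,000 / (2,500 × 0.65 × 0.70) = 12.3, rounded up to thirteen. Four cohorts make 52 females, with dishes per female unchanged. Simply carrying our present eight forward would give 32 animals and perhaps only 9,100 embryos in each second session. Even thirteen only meets the target on average, since clutches vary widely.

I will tell the committee that the cleavage decline is less well supported than the stable yield, and that a second ovulation temporarily adds to the animals' stress. We will revisit the number using our own ratio of mean second-session to first-session cleavage after several cycles.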